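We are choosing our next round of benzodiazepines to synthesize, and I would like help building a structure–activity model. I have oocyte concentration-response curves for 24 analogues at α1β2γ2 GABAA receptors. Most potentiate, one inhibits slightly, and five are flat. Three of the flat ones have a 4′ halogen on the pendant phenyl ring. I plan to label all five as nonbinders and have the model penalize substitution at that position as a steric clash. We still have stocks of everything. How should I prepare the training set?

Before assigning those labels, measure the five flat compounds with flumazenil present. They might be nonbinders, but they might also bind silently, or potentiate at the classical site while inhibiting elsewhere. The 4′ halogen makes that last possibility a particular concern. Your model could learn a steric clash from compounds that fit the pocket well.

1. Obtain full curves, roughly 1–3000 nM, with and without 3 µM flumazenil for those five and the inhibitor. Diazepam competition cannot replace this, since inhibition elsewhere can pass for antagonism.

2. Challenge the potentiators with flumazenil near their EC50 and EC80. Extend to full curves wherever activity survives.

3. Work near the GABA EC10 and pre-apply both drugs. Verify that flumazenil removes diazepam potentiation, and replace oocytes when washout is poor.

4. At each concentration, compute A = I(GABA + compound) / I(GABA) and B = I(GABA + flumazenil + compound) / I(GABA + flumazenil). Correct both against time-matched controls to keep rundown out of your labels.

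5. Gather at least four independent experiments. Count inhibition only if it is concentration-dependent, with a plateau whose confidence interval excludes 1.

6. Label from both curves. Flat A with falling B means inhibition unmasked by flumazenil, consistent with opposing actions. Keep those compounds out of the nonbinder class. Rising A with B at 1 means classical-site potentiation. Similar declines mean inhibition independent of that site. When both rise, use more flumazenil to distinguish competition from action elsewhere. When both are flat, record no detectable modulation and test for silent binding with diazepam competition.

Then model potentiation and inhibition as separate properties. Treat inhibitory potencies as rough, and do not try to dock the inhibitory effect, because its site is unidentified. Support for masking is still sparse. Before committing synthesis time, try any suspect on receptors lacking a functional benzodiazepine site, where it should inhibit by itself.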